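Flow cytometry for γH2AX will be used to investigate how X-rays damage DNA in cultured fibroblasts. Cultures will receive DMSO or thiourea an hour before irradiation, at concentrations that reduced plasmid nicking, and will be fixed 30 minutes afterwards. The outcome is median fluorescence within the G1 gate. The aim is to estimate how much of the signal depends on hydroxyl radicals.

First, give each scavenger to sham-irradiated fibroblasts for the full 90 minutes, at the planned concentration and temperature. Stain them beside medium-only cultures and a positive control.

A compound that shields plasmid may injure cells and generate its own damage signal. Comparing irradiated cultures alone would then understate the radicals' contribution. Such effects vary between systems: carboxy-PTIO can cause heavy comet damage in lymphocytes yet lower γH2AX elsewhere. Check each reagent in these fibroblasts with this readout.

If fluorescence exceeds the medium baseline beyond replicate scatter, shorten the incubation or dilute the compound, then verify that it still protects plasmid. Replace it if no condition satisfies both requirements.

Next, collect at least three independent dose series, including zero and avoiding saturation. Inspect raw fluorescence before normalising. A high, flat line signals reagent damage, while a normal start and gentler slope signal protection.

Where baselines are low and alike, divide the radiation-induced rise with scavenger by the rise with vehicle and subtract the result from one. Require agreement between unrelated scavengers before attributing damage. If sham controls are high or missing, report the contribution as undetermined.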